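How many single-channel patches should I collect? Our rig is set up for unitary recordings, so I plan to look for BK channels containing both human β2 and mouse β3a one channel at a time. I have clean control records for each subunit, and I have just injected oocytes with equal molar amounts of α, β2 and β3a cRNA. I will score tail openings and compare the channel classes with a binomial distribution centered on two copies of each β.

Your binomial assumes that equal cRNA amounts give equal incorporation, and for this pair they do not. Human β2 has roughly a fourfold or greater edge in oocytes, so the summed current will look much like pure β2. That holds even though mouse β3a works at low doses alone and inactivates two to three times faster. Collecting more patches would mostly give you more β2-dominated channels.

Change the injections first. Keep β2 about equal to α, and supply 4, 8, 12 and 24 times as much β3a. Make the cRNAs in parallel and stay with one oocyte batch. Your binomial probability for β2 becomes p = sQ2/(sQ2 + Q3), with Q2 and Q3 the injected β2 and β3a amounts. Fit one s to all groups together, and check that it describes each.

Concentrate your effort near 1:8, taking at least 40 sweeps per channel. Expect immediate, reduced-conductance tail openings in over nine sweeps out of ten for pure β3a and in none for pure β2. Intermediate frequencies in one channel indicate coassembly.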